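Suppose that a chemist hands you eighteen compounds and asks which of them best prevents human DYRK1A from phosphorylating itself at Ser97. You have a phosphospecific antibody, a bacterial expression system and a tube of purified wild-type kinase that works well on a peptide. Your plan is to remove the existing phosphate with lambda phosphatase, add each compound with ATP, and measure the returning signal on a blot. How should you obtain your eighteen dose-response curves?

Start by changing the protein. Ser97 is phosphorylated once, while DYRK1A folds, and your enzyme has already passed that stage. Strip it and you get a clean baseline, but ATP brings back essentially nothing.

Instead, express the Y319E mutant at 6 °C. You need both the cold and the mutation. Cold holds back the Ser97 reaction, but it may also suppress the activation-loop tyrosine phosphorylation that appears to come first. Cold-grown wild type gains no p-Ser97, even though ATP shifts its band. Glutamate at 319 mimics the prerequisite, and aspartate works too. Leave Tyr321 alone, because acidic residues there cause aggregation.

Put GST on the N-terminus and Twin-Strep on the C-terminus, and induce from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours. Purify cold on Strep-Tactin and then glutathione resin. Keep the protein on the beads and skip the phosphatase. Now test wild type and mutant with and without ATP. Only the mutant should gain p-Ser97, although both should phosphorylate a peptide similarly.

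For each reaction, suspend 0.5 pmol kinase in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. At 37 °C, give it 30 minutes with compound in 1% DMSO, another 30 with BSA at 0.1 mg/ml, and two hours with 100 µM ATP. Millimolar ATP can weaken inhibition.

Elute in SDS-urea buffer and blot for p-Ser97, phosphotyrosine and total kinase. Subtract the no-ATP signal from both the compound and vehicle signals, divide the first by the second, and fit a four-parameter logistic curve. Compare each hit with its tyrosine and peptide readouts to judge selectivity.

Finally, remember that the mutant probably imitates the folding intermediate only partly. Confirm your best compounds on wild type, adding them before cell-free translation or before induction in cells.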